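A fat droplet inside a yeast cell has only so much surface. Anchoring one enzyme there can raise a pathway's output, yet anchoring several can yield less than the best one alone, probably because they crowd each other. In general, adding users to a fixed resource shrinks each one's share.

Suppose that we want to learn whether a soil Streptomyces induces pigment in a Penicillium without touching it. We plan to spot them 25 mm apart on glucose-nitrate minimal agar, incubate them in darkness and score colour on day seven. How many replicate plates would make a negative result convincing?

Any inducer is the fixed resource, like the droplet surface, and the multiplying hyphae are its users. Aspergillus nidulans barely shows induced colour when dense, even on minimal medium, possibly because each cell receives too little. If Penicillium behaves likewise, replication will only repeat a false negative.

Before choosing a number, run a pilot with sparse mycelium. Unlike anchored enzymes, hyphae are limited through their food, so add no carbon or nitrogen to the bulk agar and give each organism a 15 mm plug of its own medium. Check that the fungus spreads from its plug and stays uncoloured when alone. Compare these plates with the original design, and base the replicate number on variation in whichever reveals colour before contact.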